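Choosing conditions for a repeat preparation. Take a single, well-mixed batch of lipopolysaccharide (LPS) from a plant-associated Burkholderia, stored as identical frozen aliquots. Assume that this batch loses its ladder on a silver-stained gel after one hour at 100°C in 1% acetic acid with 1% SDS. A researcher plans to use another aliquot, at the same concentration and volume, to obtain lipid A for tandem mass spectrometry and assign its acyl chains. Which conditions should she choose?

Start with what produces the ladder. Each rung consists of lipid A and core bearing a particular number of O-antigen repeats. Hydrolysis separates the lipid from the sugars, so cleaved molecules no longer appear in those rungs. At equal loads, a persisting ladder therefore indicates intact LPS, and a vanished ladder indicates cleavage.

That inference applies to the material on the gel. It need not carry over to another strain, since one strain can withstand a treatment that cleaves others of its species. Hence an unfamiliar LPS gets a small trial. If its ladder survives, acid and SDS are raised to 2% and then, if necessary, 4%, with hourly samples over about four hours. Extra exposure can remove phosphate or acyl chains, so the search stops at the mildest treatment that clears the ladder.

Here the aliquot comes from the very batch that clears under standard conditions, and the reaction is unchanged. The stopping point is already reached. She should heat it in 1% acetic acid with 1% SDS at 100°C for one hour and proceed to extraction.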